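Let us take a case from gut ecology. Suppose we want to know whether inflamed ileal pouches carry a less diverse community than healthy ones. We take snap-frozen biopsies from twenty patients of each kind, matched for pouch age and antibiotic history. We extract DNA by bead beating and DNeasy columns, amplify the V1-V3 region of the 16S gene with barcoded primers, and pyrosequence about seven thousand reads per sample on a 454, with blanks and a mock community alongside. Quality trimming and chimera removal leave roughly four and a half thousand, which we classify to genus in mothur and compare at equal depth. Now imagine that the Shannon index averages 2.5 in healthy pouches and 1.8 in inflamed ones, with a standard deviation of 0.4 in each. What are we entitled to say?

The obvious reading is that inflamed pouches are less diverse. The gap of 0.7 is 1.75 standard deviations, and with twenty patients per group its 95% confidence interval is roughly 0.45 to 0.95.

We might wonder whether discarding over a third of our reads has left too few to describe each community. For that to matter, we would have to be missing genera that contribute substantially to the index. Yet at 4,500 reads, a genus making up 1% of the community yields about 45 reads, and even one at 0.1% is detected about 99% of the time. The rarer genera we miss carry very little weight in the Shannon index, so we would expect a bias of roughly hundredths at most, shared by both groups at equal depth. Keeping poor reads would mainly add false diversity.

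The first reading therefore holds. Inflamed pouches in this cohort carry a less diverse mucosal community, equivalent to about six equally abundant genera against twelve in healthy pouches.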